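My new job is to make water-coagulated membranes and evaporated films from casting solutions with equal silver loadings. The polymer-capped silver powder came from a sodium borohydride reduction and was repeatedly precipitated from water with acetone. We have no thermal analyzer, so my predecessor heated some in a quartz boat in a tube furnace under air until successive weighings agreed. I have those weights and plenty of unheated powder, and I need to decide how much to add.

Above all, I need to measure silver itself. I'll digest weighed powder in nitric acid, run plasma emission spectroscopy, and divide my target silver mass by the fraction found. The boat weights give me only a ceiling. Borohydride ends up as sodium borate, which can reprecipitate whenever acetone goes in and remains after firing. Trusting the boat might leave me a tenth or more short, though there is too little evidence to assume any figure for this batch.

While I wait for the assay, I'll scan unheated powder by X-ray diffraction from about 5 to 90° 2θ with copper radiation. Silver's first peak is near 38°, so I'll search below that for borates such as tincalconite. Then I'll quantify every crystalline phase by Rietveld refinement.

If tincalconite is the salt present, my provisional silver fraction is w = R × S/(S + 0.69T). R is the fraction left in the boat, S and T are the refined silver and tincalconite weight fractions, and 0.69 is the share of tincalconite remaining after its water leaves. I won't use this for final dosing, because refinement omits polymer and amorphous borate, and silver's strong absorption can make its share look too small.

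Next I'll set the assay beside R. A match supports a residue of pure silver, while a gap means I should order boron and sodium analysis. Weight lost below about 200 °C could hint at hydrate water, but seeing none wouldn't clear the powder.

Should the salt need to go, I'll use dialysis, ultrafiltration or centrifugation in plain water, then assay again. That matters especially for the films, since evaporation gives borate no way out. The coagulation bath may well leach it from the membranes, which I can check by analyzing them for boron and sodium. Leaching won't make up for silver I never weighed in, though.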